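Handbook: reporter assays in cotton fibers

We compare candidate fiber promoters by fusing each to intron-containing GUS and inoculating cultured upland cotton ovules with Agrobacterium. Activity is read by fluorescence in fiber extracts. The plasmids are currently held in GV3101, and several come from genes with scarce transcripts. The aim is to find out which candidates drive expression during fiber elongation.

1. Move every construct, including the promoterless control, into LBA4404, because GV3101 can leave weak promoters at background. In cotyledons, expect roughly ten times the signal of GV3101 and four times that of EHA105.
2. Check the gain with one construct. LBA4404 also appears stronger than GV3101 in fibers, but evidence is limited and the ratios may differ.
3. For stress questions, try EHA105 with 0.01% Tween 20, the compromise in cotyledons, since LBA4404 and Silwet L-77 both increase wound-responsive transcription. Check the wound marker GhWRKY40 against untreated ovules.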